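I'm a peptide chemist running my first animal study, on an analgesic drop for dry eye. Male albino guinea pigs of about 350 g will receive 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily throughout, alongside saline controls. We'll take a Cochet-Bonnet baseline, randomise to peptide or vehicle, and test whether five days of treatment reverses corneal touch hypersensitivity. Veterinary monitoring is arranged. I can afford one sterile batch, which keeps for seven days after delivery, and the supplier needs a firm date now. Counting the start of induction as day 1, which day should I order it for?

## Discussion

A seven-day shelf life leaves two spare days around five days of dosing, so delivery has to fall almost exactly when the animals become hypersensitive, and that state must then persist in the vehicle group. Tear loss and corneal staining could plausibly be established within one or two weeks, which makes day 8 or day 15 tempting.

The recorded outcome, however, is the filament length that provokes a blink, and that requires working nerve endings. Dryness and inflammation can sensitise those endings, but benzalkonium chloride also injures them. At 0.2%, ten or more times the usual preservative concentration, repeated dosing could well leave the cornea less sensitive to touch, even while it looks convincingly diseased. That makes an early delivery risky, but leaves open whether numbness is the final state or a passing one, since healing and sensitisation compete with the injury.

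The doses alone cannot settle this, and the time course had to be measured experimentally. Around day 10, these guinea pigs have oedematous, sometimes ulcerated corneas that are nearly numb. By day 21, despite unchanged dosing, the acute injury has mostly subsided and the still dry corneas are hypersensitive, which tends to persist under continued induction. The supporting evidence is limited, so day 21 is a reasonable starting point and not necessarily the earliest.

Order the batch for day 21, take the baseline then, and treat on days 22 to 26 with both inducing agents continuing.

Before randomising, inspect the corneas and compare filament lengths with the saline group. Largely healed corneas that respond at roughly 50 mm, against 25 to 30 mm in controls, mean that treatment can start. Swollen, unresponsive corneas suggest that the injury phase is lingering, which calls for veterinary review and a retest within the two spare days. Healed corneas with normal sensitivity offer nothing to reverse yet, so those animals should also wait. Once dosing begins, count a return towards normal as analgesia only if the cornea has not deteriorated.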